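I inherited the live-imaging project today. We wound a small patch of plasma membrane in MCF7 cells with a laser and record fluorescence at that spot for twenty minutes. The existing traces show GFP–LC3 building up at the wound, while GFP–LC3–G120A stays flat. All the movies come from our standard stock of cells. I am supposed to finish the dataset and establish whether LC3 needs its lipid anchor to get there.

The flat trace has two possible meanings. Either the anchor is needed, or the cells' own lipidated LC3 takes the available sites and leaves the mutant in the cytosol. More movies of this stock cannot separate them, so I need cells with no lipidated LC3.

I'll put each reporter separately into ATG5 knockouts and their parent, after blotting to confirm that the knockouts lack LC3-II even with chloroquine. Each combination gets wounding, sham imaging, or two hours of starvation. Starvation should induce puncta only with the normal reporter in the parent. My readout will be the local intensity change after wounding minus the sham change in the same combination, since p62 aggregates can make knockouts spotty at rest.

If both traces rise in knockouts, on membrane rather than in aggregates, the anchor is dispensable. If only the normal reporter in the parent responds, and the wound membranes still form in knockouts, dependence is supported. Masking has little evidence behind it and competition is unproven, so either outcome is possible.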